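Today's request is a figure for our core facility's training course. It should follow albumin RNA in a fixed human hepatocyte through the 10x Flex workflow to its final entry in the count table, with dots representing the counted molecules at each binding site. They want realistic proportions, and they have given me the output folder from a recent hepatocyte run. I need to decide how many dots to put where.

I could spread the dots evenly over the sites, but that would teach something I have not checked. Even on an abundant transcript, Flex probes can be more than a hundredfold apart, with one providing almost the entire count. A mildly uneven drawing could still badly flatter the weak ones.

The proportions must therefore come from the raw probe-by-barcode matrix, since the gene matrix has already merged them. I will keep barcodes that are real cells and take the mean of each albumin probe, zeros and all. Each site's share of the dots is its mean divided by the sum of those means. If a site rounds to no dots, I will leave it empty. I should also confirm that the strongest probe tracks hepatocytes, in case it is off-target.

For the final panel, I will show the default sum beside an optional alternative: discard probes below one fifth of the best probe's mean, then average the remainder per cell before normalizing. The caption will say that this cutoff is a rule of thumb and that any accuracy benefit is unestablished.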